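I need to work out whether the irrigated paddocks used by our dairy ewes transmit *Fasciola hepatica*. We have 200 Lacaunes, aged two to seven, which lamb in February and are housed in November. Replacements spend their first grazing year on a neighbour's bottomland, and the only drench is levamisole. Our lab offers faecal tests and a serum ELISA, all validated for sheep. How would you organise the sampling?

**Best answer:** People often worry about borrowing cattle assays, but yours are validated for the right species.

Pay more attention to the fact that your subjects arrive with a history. Where a condition persists, counting those who have it tells you little about where new cases arise. Levamisole leaves fluke untouched, so a simple survey of old ewes could charge the bottomland's infections to the irrigated paddocks and send control to the wrong land.

Even in cattle, which lose most of their flukes, infection as heifers can apparently keep many untreated cows seropositive for years. Flukes are known to live for years in sheep, so I would suspect the same trap. I wouldn't rely on the cattle clue of falling antibodies and few eggs, though, because sheep can keep shedding from an old infection.

Build your sampling around new cases. Before turnout, get numerical antibody values and faecal results across ages, and mark ewes that are negative on both. If there are none, bring in some uninfected sheep. Graze them only on the irrigated paddocks, repeat serology at housing, and test faeces in late winter. Conversion in those animals is what would implicate the paddocks.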